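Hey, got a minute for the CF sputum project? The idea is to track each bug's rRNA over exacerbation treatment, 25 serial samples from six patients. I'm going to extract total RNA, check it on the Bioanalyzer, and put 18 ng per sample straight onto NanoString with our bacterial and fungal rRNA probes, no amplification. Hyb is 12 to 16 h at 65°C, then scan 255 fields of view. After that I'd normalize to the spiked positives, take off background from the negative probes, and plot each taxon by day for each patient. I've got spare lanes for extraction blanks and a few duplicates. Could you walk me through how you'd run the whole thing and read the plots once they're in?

My first thought is whether such abundant targets could saturate the assay. Probes are in large excess, so crowding on the imaging surface would come first. That would take very roughly a nanogram of targeted rRNA. Sputum RNA is usually largely human, so I expect 18 ng to suit most samples, although a heavily colonized one could reach that limit. Binding density and a tenfold dilution of the sample with the strongest bacterial Bioanalyzer peaks will show this.

I also wonder about the denominator. Spiked positives correct hybridization and reading, but not extraction or host content. If neutrophil RNA halves during treatment, an unchanged organism could appear nearly doubled. That matters for small shifts, but much less for tenfold ones.

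So I'd run it as planned, freezing sputum promptly, bead-beating consistently and recording sputum mass and RNA yield. I'd include the blanks, duplicates and dilution in the first cartridge, check imaging and positive-control linearity, and rerun crowded lanes with less input. After normalization and background subtraction, I'd plot log counts by day for each patient, marking antibiotics and treating blank-level values as undetected. I'd trust sustained changes exceeding duplicate scatter, reading them as each taxon's rRNA per 18 ng, which reflects both abundance and ribosome content rather than viable cell counts.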